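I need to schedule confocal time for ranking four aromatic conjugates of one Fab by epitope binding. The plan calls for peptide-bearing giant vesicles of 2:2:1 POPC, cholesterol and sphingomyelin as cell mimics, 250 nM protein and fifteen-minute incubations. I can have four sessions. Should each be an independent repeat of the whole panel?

Every repeat would credit all the rim fluorescence to the peptide, though nearly all the surface is scaffold. Enough feeble contacts with a scaffold can rival one specific interaction. When DNA-coated beads are used to fish a factor from an extract, so many other proteins stick that the real one is hard to pick out.

My bilayer is the bead, and the aromatic groups offer greasy contacts. I could reproducibly crown the stickiest conjugate as the best binder. Such Fabs can bind bare vesicles with no epitope, and cholesterol encourages it. Clean antigen-negative cells wouldn't reassure me, since their glycocalyx probably protects them.

So session one goes to titrating a substitute coat, DSPE-PEG2000 at 0–5 mol%, in peptide-free vesicles. I'll take the lowest level that brings the stickiest conjugate down to unmodified Fab, expecting about 3 mol%. The other three sessions will be independent coated preparations, each with no peptide, epitope and alanine mutant, at twenty or more vesicles per condition. I'll rank the conjugates only if signal is confined to the intact epitope.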